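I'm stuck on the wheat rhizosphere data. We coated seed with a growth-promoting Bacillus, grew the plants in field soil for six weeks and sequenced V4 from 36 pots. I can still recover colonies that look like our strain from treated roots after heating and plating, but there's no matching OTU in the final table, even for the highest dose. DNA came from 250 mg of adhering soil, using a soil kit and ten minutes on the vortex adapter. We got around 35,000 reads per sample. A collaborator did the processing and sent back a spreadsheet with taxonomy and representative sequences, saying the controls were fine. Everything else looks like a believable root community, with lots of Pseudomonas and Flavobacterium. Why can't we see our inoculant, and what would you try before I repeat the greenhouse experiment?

My best bet is that your Bacillus is present mostly as spores, which survive your heating step but can resist vortex lysis. Processing losses and low abundance are the other main candidates.

- To test lysis, spike untreated soil with about 10^4 to 10^8 spores per gram. Compare your method with a bead beater, using 0.1 mm beads and three 45-second bursts at 6 m/s, cooling between them. Better recovery by qPCR means you should re-extract.
- Processing may have filtered it out or clustered it under another Bacillus representative. Search the raw reads for your strain's exact V4 sequence, and rerun with DADA2 if it's there. Do this first because it's free, and ask whether the controls included a whole-cell mock. Even that wouldn't prove spore lysis.
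- It may be too rare, or mainly on the roots. At 10^4 cells per gram among 10^9 bacteria, you'd expect around one read at best, yet plating would work. Extract roots and soil separately and use strain-specific qPCR.
- The colonies could be native Bacillus. Plate untreated roots alongside, and confirm several isolates by strain-specific PCR, since V4 won't distinguish close relatives.

Hold off on the greenhouse until you've tested stored material. If you do repeat it, use a rifampicin-resistant derivative and sample at weeks one, three and six, plating with and without heating to count spores and total survivors.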